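# Choosing a passive freezing container for cell-laden hydrogels

## What goes wrong if I trust the rating and next-day viability?

Containers meant to give 1 °C/min can differ about threefold in cooling time. Coreless plastic foam can reach −80 °C in under an hour, while polyethylene foam with a conductive core takes over three. Human adipose stem cells in a plasma protein and collagen hydrogel recover worse from the faster container, yet look equally viable 24 hours after thawing.

By 96 hours after thawing from −80 °C, expect roughly three times the dead fraction and a quarter of the secreted IL-8 compared with the slower container. Cell density stays flat instead of rising, though division may continue. About nine in ten cells remain alive, so viability alone can look acceptable.

## Is fast cooling the cause, and where does this apply?

Fast cooling may cause the injury, but that has not been shown. Cell or gel batch differences could also explain it, in which case slower cooling would not help.

The pattern is known for this gel in 10% DMSO, stored for a month. It is not established for cell suspensions, isopropanol containers or liquid nitrogen storage.

## How should I freeze constructs and judge recovery?

A workable method uses pieces about 1 cm across, seeded at 1.2 × 10⁵ cells/mL of gel and cultured for 72 hours. Hold them in medium with 10% DMSO, inside the container, at about 5 °C for 20 minutes. Freeze and store at −80 °C. Avoid −40 °C storage, which impairs growth and secretion even with slow cooling.

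Thaw to 37 °C, wash in phosphate buffer and culture each piece in 2 mL of medium. Assess at 24 and 96 hours against unfrozen constructs from the same batch.

Count all nuclei with Hoechst 33342 and dead nuclei with TO-PRO-3 in ten Z-stack fields. Record gel dimensions, since shrinkage can inflate next-day density by a third to a half. Measure IL-8 and VEGF by ELISA. At 24 hours IL-8 already separates the containers, while VEGF barely does. Good recovery means a stable dead fraction, rising cell numbers and accumulating secretion, though still below unfrozen levels.

## How do I decide whether to keep my container?

Log a medium-filled dummy vial in the loaded container. If −10 to −40 °C reproducibly takes about 30 minutes or somewhat longer, proceed to a 96-hour pilot. If much faster, split one batch between yours and a slower container. Switch if that recovers better, keep yours if both recover well, and review storage temperature or cryoprotectant if neither does.

If you cannot check, use the cored type, store at −80 °C and judge recovery at 96 hours.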